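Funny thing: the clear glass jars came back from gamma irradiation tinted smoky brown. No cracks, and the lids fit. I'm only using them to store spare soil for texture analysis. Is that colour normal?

Yes, that's completely normal. Gamma rays knock electrons loose in ordinary glass, and these get trapped at defects, forming colour centres that absorb visible light. The jars aren't radioactive or meaningfully weakened, and the tint won't affect your texture analysis, so go ahead and use them.

The colour may fade slowly, but it lingers long after a jar has been opened or refilled, so go by the label to tell which soil was irradiated.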